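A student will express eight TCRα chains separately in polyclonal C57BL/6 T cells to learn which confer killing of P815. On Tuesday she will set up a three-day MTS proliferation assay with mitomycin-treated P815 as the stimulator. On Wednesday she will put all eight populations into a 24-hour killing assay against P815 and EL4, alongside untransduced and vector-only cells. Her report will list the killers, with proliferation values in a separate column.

**1. When does proliferation against a tumor cause useful chains to be lost?**

The loss occurs when a metabolic proliferation result determines which chains get tested for killing. With C57BL/6 cells and P815, that filter removes about half of the killers. A screen of that kind needs parallel wells with splenocytes of the tumor's haplotype, and a pass on either stimulator should count.

**2. Does this student need those extra wells?**

No. All eight chains enter the killing assay, which begins before the MTS plate is even read. Proliferation excludes nothing, so it cannot cost her a killer. Splenocytes would serve to bring rejected chains back for testing, and she has no rejected chains.

**3. How should she classify a chain that kills P815 but has a flat MTS result?**

She should call it a killer, provided that target death exceeds the untransduced and vector-only controls and EL4 is spared. The MTS value goes in its own column as measured. She should carry out the experiment as planned and draw up her list from the killing data.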